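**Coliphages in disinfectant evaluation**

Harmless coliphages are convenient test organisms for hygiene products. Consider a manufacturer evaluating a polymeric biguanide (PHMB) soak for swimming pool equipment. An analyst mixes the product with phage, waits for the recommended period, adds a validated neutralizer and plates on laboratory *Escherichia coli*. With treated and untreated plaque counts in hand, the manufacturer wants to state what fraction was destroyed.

Those counts may overstate destruction. PHMB can bind viable phages into aggregates that yield one plaque apiece, however well the neutralizer works. The size of this bias is unmeasured, so examine your own system. Sample several exposure times in triplicate trials, and calculate a separate titer from each consecutive tenfold dilution. If dilutions repeatedly disagree, or titers repeatedly rise with time beyond control variation, suspect aggregation and withhold the kill figure. If neither happens, report log₁₀(untreated titer ÷ treated titer), describing it as lost plaque-forming units because stable aggregates remain possible.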